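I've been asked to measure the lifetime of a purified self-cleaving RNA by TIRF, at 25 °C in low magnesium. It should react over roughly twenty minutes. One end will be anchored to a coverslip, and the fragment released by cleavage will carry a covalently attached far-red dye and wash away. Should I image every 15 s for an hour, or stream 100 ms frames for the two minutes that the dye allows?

The first option leaves molecules unwatched for most of the run. That misleads when a signal can vanish and return between observations. Tandem PP7 coat protein does this on mRNA in U2OS cells, staying only about 3.6 s before leaving the loop free for another molecule. Slow frames then merge separate visits.

That error needs brief events and a supply of replacements. My dye is bonded to the RNA, and a released fragment is carried off. A spot present in two frames was therefore present between them, and 15 s is short beside the expected lifetime.

Streaming would spend the dye before most molecules reacted. I'll image every 15 s for an hour and fit the survival curve, with the customary non-cleaving control for bleaching.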